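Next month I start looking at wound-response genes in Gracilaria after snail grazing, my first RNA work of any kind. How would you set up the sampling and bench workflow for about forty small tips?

I would snap-freeze each tip separately and extract in small randomised batches, after a pilot on spare tips. Getting enough RNA from small tips is the main hurdle, so start practising now.

1. Use five independent thalli, grazed and ungrazed treatments, and four times, such as 1, 6, 24 and 48 hours, to give forty samples. Give each tip its own container. If you need to separate grazing from simple injury, replace one time point with a clipped treatment at the remaining times, making forty-five.
2. Cut the pieces about a week ahead so that the cutting response subsides. Let snails feed for a short, fixed period, confirm bite marks, and time from their removal.
3. Harvest controls alongside grazed tips, taking the same length and ideally 50 to 100 mg. Rinse in seawater, blot and freeze in liquid nitrogen within a minute, then store at −80 °C.
4. Grind frozen with steel beads in tubes rated for it, adding lysis buffer before anything thaws. Use gloves, filter tips and RNase-free water.
5. Pilot a standard plant RNA kit with guanidine lysis and silica columns, in triplicate. Despite the agar, Gracilaria usually yields more this way than with CTAB/LiCl or kits for polysaccharide-rich plants, probably because RNases are stopped quickly and little is lost in handling. If it falls short, pool tips within each replicate.
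6. Extract eight samples at a time, mixing treatments across batches. Treat with DNase and elute in about 30 µL.
7. Quantify by Qubit and check integrity on a gel or TapeStation. About 500 ng per sample is a comfortable target.
8. For a few known genes, reverse transcribe equal amounts, around 200 ng, and run qPCR with no-RT controls and two or three reference genes tested for stability. A cDNA dilution series will reveal inhibition. Choose RNA-seq if you want to discover candidates.

Label the tubes beforehand and rehearse one complete harvest, since early wound genes can respond to slow handling.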